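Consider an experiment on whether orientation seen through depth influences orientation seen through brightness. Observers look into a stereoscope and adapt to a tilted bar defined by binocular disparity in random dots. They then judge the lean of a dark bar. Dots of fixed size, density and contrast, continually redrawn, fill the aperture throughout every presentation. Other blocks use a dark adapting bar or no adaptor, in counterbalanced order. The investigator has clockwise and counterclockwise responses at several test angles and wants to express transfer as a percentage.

Measure every aftereffect from the observer's own unadapted setting of vertical. People have small standing biases, and these can be as large as the transferred effect.

Before converting such shifts to a percentage, consider what surrounds the bars. When a textured adaptor gives way to a test on featureless gray, the altered background can suppress the aftereffect despite equal mean luminance. A percentage then understates transfer, and the test must be rebuilt on the adaptor's texture. Here, statistically identical dots fill the aperture during adaptation, test and baseline, including the reference blocks. No condition suffers that change of texture, and the standard calculation applies without extra displays.

First, tabulate the clockwise responses at each angle x for every observer and condition. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) by maximum likelihood. The parameter b locates subjective vertical, while a describes how sharply the observer discriminates. Verify that responses span both sides of the midpoint.

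Second, calculate the cross-cue aftereffect as b after disparity adaptation minus unadapted b. Calculate the within-cue aftereffect as b after dark-bar adaptation minus that same baseline. Express both so that a repulsive effect is positive.

Third, compute percentage transfer as 100 × cross-cue aftereffect / within-cue aftereffect. Obtain an interval by resampling trials and repeating the fits. Ratios become unstable when the denominator approaches zero, so always give the two shifts in degrees as well.

Finally, summarize across observers, keeping each person's conditions paired. A reliably positive cross-cue shift supports some shared orientation processing. A value below 100 percent indicates incomplete transfer for these stimuli, with the customary qualification that the two adaptors may differ in strength. If the shift is close to zero, use its interval to state how much transfer the data exclude. The investigator can report the result from the responses already collected.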